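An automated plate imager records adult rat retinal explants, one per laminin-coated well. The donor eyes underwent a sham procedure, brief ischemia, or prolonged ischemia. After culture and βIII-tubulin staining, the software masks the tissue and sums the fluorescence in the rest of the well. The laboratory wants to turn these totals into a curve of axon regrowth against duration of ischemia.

A curve drawn straight from these totals would credit axons with light from glia. Müller cells and astrocytes leave explants in greater numbers after ischemia, and some make βIII-tubulin.

After background subtraction, a well's signal is approximately

S = aL + bN,

where L is total axon length, a is brightness per unit length, N is the number of tubulin-positive glia, and b is brightness per glial cell. If brightness stays constant, groups differ by

ΔS = aΔL + bΔN.

Thus S can climb while ΔL is zero. One channel cannot resolve two unknowns, and subtracting sham values leaves the added glia in place.

A second label must identify the glia, so co-stain for GFAP. Draw a contour 200 µm outside each explant and, blind to group, count the thin, continuous, tubulin-positive, GFAP-negative fibers crossing it. Glial processes may reach that far, so the GFAP test applies at every crossing. Resolve overlaps confocally, since erasing GFAP-positive pixels also erases axons lying on glia. Average five to eight explants per retina, and plot those means against duration.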